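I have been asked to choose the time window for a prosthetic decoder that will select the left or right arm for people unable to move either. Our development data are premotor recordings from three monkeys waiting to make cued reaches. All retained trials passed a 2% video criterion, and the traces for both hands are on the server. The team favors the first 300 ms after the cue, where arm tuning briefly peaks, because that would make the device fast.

I recommend choosing the window only from monkeys whose residual motion does not predict the instructed arm. The 2% criterion allows tiny, arm-specific twitches, and these could generate the early peak. Simply maximizing neural decoding accuracy might then select feedback from movements that our users cannot make.

To identify those monkeys, I will reference both hands' traces to pre-cue values and run cross-validated linear discriminant analysis on retained trials, one animal at a time. I will cover cue and delay, compare accuracy with shuffled labels, and lay each hand's traces alongside the neural tuning.

If the early peak appears in monkeys with uninformative motion, the fast window remains a candidate. If they show only sustained delay tuning, I will propose the later window and flag the peak as possibly movement-related. If every monkey's motion is informative, these data cannot settle the choice.

My report must also say that video misses isometric contraction. I will request electromyography in the next sessions before we describe either window as independent of muscle activity.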